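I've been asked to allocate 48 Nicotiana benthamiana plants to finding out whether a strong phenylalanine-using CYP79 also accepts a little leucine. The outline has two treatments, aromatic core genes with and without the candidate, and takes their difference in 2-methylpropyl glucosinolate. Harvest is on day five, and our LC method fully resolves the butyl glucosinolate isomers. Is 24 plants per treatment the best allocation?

The obvious danger is confusing the product with its isoleucine-derived isomer, but the chromatography takes care of that.

What bothers me more is borrowing one group's background to correct another. If the thing I add turns down the native source, the difference measures a gain minus a loss. Those can cancel, however precisely I measure them.

These leaves sometimes make 2-methylpropyl glucosinolate without any added CYP79, and that can vanish with the phenylalanine enzyme CYP79A2. There's little evidence on how general this is, and competition is just a plausible cause. Still, my candidate might replace the host's trace with its own, and I'd spend 48 plants wrongly ruling out leucine.

So I need more treatments and fewer replicates: candidate, no CYP79, and CYP79A2, at identical doses of each strain. I'll run all three with each core pathway, since profiles depend on it and the aromatic set can yield severalfold more leucine-derived product. That makes six groups of eight. I'll report unsubtracted amounts beside both controls and the detection limit. A match to the no-CYP79 level stays unresolved. If CYP79A2 eliminates a signal that persists with my candidate, I'll test microsomes for oxime formation from leucine alone.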